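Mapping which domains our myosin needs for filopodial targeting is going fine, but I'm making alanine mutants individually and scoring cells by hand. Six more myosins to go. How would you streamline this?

I'd map coarsely first and save alanines for the regions that matter, since a mutated domain can sometimes impair a protein that works without it. Order about five synthesised domain deletions or truncations per myosin in one GFP vector, cutting at predicted fold edges and preserving linkers and dimerisation regions. If targeting is lost, try another boundary before calling the domain required. Then mutate conserved surface residues in clusters of three to five, splitting only the hits.

Transfect in glass-bottomed 96-well plates, with full-length and GFP-only controls on each, stain with phalloidin and image automatically.

Measure tip-to-cell-body intensity using a Fiji macro or CellProfiler, checking the pipeline against your hand-scored images first. Compare cells with similar expression, and count filopodia separately, since some myosins induce them and fewer filopodia can masquerade as lost targeting.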